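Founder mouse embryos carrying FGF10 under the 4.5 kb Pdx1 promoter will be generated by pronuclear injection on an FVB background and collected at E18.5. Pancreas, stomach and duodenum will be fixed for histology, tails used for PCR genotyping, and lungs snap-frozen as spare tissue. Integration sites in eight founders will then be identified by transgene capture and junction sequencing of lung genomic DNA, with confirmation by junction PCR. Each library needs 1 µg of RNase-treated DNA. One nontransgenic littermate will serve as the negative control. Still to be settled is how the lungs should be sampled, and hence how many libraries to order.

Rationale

The number of libraries depends on whether one lung sample can represent a founder's integrations. Pronuclear injection often produces mosaics, because integration can follow the first round of DNA replication, so different lobes might in principle carry different insertions. However, integration generally occurs within the first few cleavages, and descendants of those cells mix extensively in the epiblast before the lung buds form. Each lobe then draws on many endodermal and mesodermal progenitors. Mosaicism should therefore lower a junction's abundance throughout the lung rather than confine it to one lobe, and separate lobe libraries would largely repeat each other.

The transgene could distort that representation if it drove local clonal growth, and FGF10 is a potent signal for lung branching. The Pdx1 promoter, though, directs expression to the pancreas, distal stomach and duodenum, and FGF10 acts at short range because it binds heparan sulphate. Even ectopic expression in the lung would stimulate neighbouring cells regardless of genotype, without altering the junction sequences. Lung is thus a reasonable proxy for identifying insertions, although it cannot give the fraction of transgenic cells in the pancreas.

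Yield imposes no constraint. An E18.5 lung weighs a few tens of milligrams and is densely cellular, so even part of it should supply many times the required microgram after RNase treatment. There is no need to pool animals or amplify the genome.

Multiple insertions and tandem arrays could complicate mapping, since internal transgene copies consume captured reads. Sampling more pieces would reproduce the same arrays without resolving them. The planned junction PCR will test candidate sites, while the littermate will reveal background capture from endogenous Pdx1 and Fgf10 sequences. One control suffices on an inbred background.

The plan is to extract one piece of frozen lung per embryo, roughly 10 mg from any lobe, and order nine libraries, covering eight founders and one littermate. Confidence is high that finer sampling would add nothing useful.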